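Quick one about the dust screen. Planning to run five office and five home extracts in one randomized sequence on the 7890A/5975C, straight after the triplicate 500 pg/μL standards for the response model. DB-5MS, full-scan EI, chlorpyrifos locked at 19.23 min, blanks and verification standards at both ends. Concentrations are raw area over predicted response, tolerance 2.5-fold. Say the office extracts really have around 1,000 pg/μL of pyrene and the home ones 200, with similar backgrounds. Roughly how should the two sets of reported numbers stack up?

I'm comparing the same compound in both sets, so every area is divided by the same predicted response. Any model error for pyrene moves both sets together and cancels from their ratio.

I wonder about matrix effects and drift, since these are raw areas. But the backgrounds are similar, the order is randomized and verification standards bracket a short run. Erasing the contrast would take a fivefold bias between groups, which is implausible here. Curvature around the single calibration level could stretch the ratio a little, but pyrene is stable, gives a strong molecular ion and should respond nearly proportionally from 200 to 1,000 pg/μL.

So I expect the offices to read about five times higher than the homes, near 1,000 and 200 pg/μL if the predicted response is accurate. The 2.5-fold tolerance allows roughly 400–2,500 for offices and 80–500 for homes, but the overlap of those ranges doesn't blur the comparison, because the error is shared. If the model makes pyrene read twofold high, for example, I'd see about 2,000 and 400, still clearly separated.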